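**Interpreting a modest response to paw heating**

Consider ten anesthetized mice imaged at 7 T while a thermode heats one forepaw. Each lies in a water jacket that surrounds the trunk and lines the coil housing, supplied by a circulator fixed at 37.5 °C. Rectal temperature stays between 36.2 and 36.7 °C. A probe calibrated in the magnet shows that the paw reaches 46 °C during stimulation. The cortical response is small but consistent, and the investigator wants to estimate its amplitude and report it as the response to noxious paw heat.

Before interpreting a pain response, ask whether the intended stimulus was the only noxious heat present. An anesthetized mouse loses heat over most of its surface. When a floor must replace that loss through a small contact patch, holding rectal temperature can require a skin–floor interface in the mid-40s °C. Heat nociceptors begin firing around 40–42 °C, and their sustained activity may suppress responses elsewhere on the body.

That problem requires a hot surface. Here the water is supplied at 37.5 °C, and it cannot warm the skin beyond its own temperature. The stable rectal readings show that this mild heat is sufficient, as is plausible when the warm surface surrounds the animal. The ordinary analysis is therefore appropriate.

1. Review the breathing and anesthetic records, and exclude unstable runs using criteria chosen before viewing the responses.
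2. Correct the images for motion, checking whether movement coincides with stimulation, and register them to a common template.
3. Model each run using the stimulus timing convolved with a hemodynamic response suitable for mice. Include terms for drift and motion.
4. Extract percent signal change from anatomically defined regions, including the contralateral forepaw cortex. Selecting only the most active voxels would inflate the estimate.
5. Average the runs within each mouse, then calculate the group mean and its confidence interval. The mouse is the independent unit.
6. Report the anesthetic, the jacket and its water temperature, the rectal range and the stimulus temperature measured at the paw.

The resulting amplitude can be presented as the response to 46 °C paw heating under this anesthetic. Its small size gives no reason to rebuild the warming system or to add a caveat about noxious heating of the belly.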